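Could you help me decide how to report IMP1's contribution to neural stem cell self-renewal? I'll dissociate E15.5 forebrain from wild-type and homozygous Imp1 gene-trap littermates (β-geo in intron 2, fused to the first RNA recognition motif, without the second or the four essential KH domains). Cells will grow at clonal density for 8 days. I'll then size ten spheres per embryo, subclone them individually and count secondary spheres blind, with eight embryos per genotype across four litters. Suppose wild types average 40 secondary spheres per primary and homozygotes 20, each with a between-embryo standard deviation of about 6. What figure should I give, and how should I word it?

Report a reduction of about 50%. You could write: "Loss of IMP1 halved the self-renewal of E15.5 forebrain neural stem cells, measured as secondary neurospheres per primary sphere (wild type, 40 ± 6; homozygous gene trap, 20 ± 6; mean ± SD, eight embryos per genotype from four litters)."

The embryo is the unit of replication, so average its ten spheres first. The difference of 20 spheres then has a standard error of about 3 and a 95% confidence interval of roughly 14 to 26. Include litter as a blocking factor in the final analysis. Give the primary sphere diameters alongside, so readers can see whether the lower yield accompanies smaller spheres.

The words "loss of IMP1" assume that the residual fusion protein does nothing important of its own, and that is reasonable for this allele. To compete for target RNAs or tie up related IMP proteins, it would need the KH domains, which provide the main RNA binding and support dimerisation. It lacks all four, as well as the second recognition motif. What remains is a short fragment attached to β-geo, a widely used reporter that neural cells generally tolerate well, and that is an implausible cause of a twofold defect. Describe the insertion in your methods and treat it as a loss-of-function allele.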